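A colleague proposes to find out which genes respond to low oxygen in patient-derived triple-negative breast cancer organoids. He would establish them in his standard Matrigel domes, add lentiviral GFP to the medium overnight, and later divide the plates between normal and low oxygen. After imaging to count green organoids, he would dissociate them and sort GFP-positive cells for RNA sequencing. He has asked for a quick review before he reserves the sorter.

The sort would come up nearly empty, leaving too little material to compare expression. Lentivirus added over set Matrigel labels almost none of these organoids. He should embed them in a 1:1 blend of Matrigel and 0.5 wt% alginate microgels, then give a titrated dose overnight, which makes about nine in ten positive. Because positive organoids can include unlabeled cells, he should size the sort from the fraction of green cells. I recommend switching both oxygen groups to the blend and then booking the sorter.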